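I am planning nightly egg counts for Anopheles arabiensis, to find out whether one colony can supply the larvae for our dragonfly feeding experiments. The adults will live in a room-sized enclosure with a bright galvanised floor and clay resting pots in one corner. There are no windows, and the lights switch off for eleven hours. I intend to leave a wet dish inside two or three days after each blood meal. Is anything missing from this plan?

Add a trial of a dim night light aimed at the dish. The closely related Anopheles gambiae often lays on reflective floors when large cages are left completely dark. If your females do likewise, an adequate colony could appear too small. Lighting the dish has only practical support from one gambiae strain background, so validate it for arabiensis before depending on it.

Always place the dish beside the pots before dusk. On alternate collections, leave a cool lamp trained on it until morning, at the weakest setting that makes it stand out. Keep the beam off the metal as far as possible, and confirm that it survives the room's nightly switch-off.

Wipe some marked floor squares before every collection. Afterwards, multiply their eggs per square metre by the enclosure's floor area to get F. With D eggs in the dish, the fraction captured is D/(D + F).

If lighting raises that fraction, use the faintest effective setting when estimating your larval supply. If unlit nights leave the floor clear, you can omit it.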